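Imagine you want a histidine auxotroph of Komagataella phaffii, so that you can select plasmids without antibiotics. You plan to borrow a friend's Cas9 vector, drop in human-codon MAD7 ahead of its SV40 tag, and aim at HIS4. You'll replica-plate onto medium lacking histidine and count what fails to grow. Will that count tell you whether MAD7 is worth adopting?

Take a low count at face value, and you could throw out a useful enzyme. Over at GUT1, that SV40 nuclear localization signal leaves human-codon MAD7 barely editing. Exchange it for the one from the yeast's Set7 protein, and average disruption climbs tenfold or so. My money is on the exchange helping at HIS4 too, though other genes often give lower rates. And don't order a yeast-optimized gene and trust it unchecked, because that can fail even with Set7. So keep your human codons, put one Set7 signal on the C terminus instead of SV40, and then do your counting.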